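Read hastily, a library of antibody-like proteins that sticks to cultured brain vessel cells seems full of cell-surface binders. Yet cells lay down a matrix around themselves, and many clones can be gripping that. Selectors therefore remove the clones that stick to cell-free matrix in every round. The general difficulty is that recovering things together cannot tell you which belongs to which.

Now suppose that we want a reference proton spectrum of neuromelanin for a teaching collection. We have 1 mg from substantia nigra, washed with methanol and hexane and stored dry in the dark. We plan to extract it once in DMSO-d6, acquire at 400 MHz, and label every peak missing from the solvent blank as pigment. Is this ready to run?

Here too, membership rests on joint recovery, so anything lying on the target gets credited to it. The pigment corresponds to the cells, and compounds clinging to its grains to the matrix. Our blank never touches the pellet and cannot expose them. Moreover, only about 5% of neuromelanin dissolves, so traces loom large, and our reference would exaggerate its aromatic and protein signals.

The plan needs changing, because a first extract can contain loose compounds that mimic pigment, including an aromatic peak at 7.2 ppm. We can't prepare these separately, as one can matrix, so we wash them out. Stir very slowly in 0.7 mL for 48 hours, without sonication, and centrifuge. Record the dilute supernatant with water suppression and about 8,000 scans. Repeat on the same pellet two or three more times, expecting the 7.2 ppm peak to vanish while the lipid dolichol persists at 5.1 ppm. Before labelling anything, measure diffusion, and distrust peaks that move faster than dolichol's.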